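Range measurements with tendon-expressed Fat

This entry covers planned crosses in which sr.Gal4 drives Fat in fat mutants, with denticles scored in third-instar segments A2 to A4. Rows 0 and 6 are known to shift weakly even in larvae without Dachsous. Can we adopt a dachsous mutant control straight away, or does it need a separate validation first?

Adopt it now, since the effect is established in this preparation.

1. Raise both mutants with the driver, with and without the transgene, because their starting polarities differ.
2. Score blind, confirming that the control's adjacent rows do not clearly turn, as it should reflect failed binding.
3. Try subtracting the control's transgene effect from the experiment's. Treat this as an estimate, because it assumes similar, additive nonspecific effects.
4. Report one cell, the best bet, unless a distant row clearly exceeds the control in the direction its intervening row turns.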